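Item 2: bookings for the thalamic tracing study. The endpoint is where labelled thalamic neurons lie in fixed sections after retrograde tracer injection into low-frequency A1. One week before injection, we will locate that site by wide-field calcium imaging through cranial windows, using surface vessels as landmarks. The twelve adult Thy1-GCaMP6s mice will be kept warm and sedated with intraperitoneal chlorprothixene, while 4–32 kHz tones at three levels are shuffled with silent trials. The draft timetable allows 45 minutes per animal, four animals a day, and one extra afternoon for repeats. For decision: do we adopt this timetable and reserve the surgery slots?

Twelve mice at four a day require three days, each with three hours of booked imaging. The tighter constraint is whether 45 minutes yields a usable map. As an illustration, seven half-octave frequencies at three levels, plus a silent condition, give 22 trial types. Ten repeats at six-second intervals, allowing for the slow decay of GCaMP6s, take 22 minutes. That leaves about as long again for positioning, focusing and a vessel image, and the next animal's sedation can begin outside the rig.

Will sedation spoil the map? Chlorprothixene may alter response amplitude or tuning width, but tone-evoked responses and their broad spatial order generally survive it. The study needs only an injection site, and the endpoint is anatomical, so a modest change in cortical gain matters little. The drug should have cleared well before injection a week later, and warming addresses the associated risk of hypothermia.

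Hearing loss deserves a thought, because these mice are commonly on a C57BL/6 background. It affects high frequencies first, however, while the target is the low-frequency end. Even a weak 32 kHz response should leave enough of the gradient to distinguish A1 from neighbouring fields. Three sound levels help separate focal responses from the spread caused by loud tones, and shuffled silent trials provide a baseline for spontaneous activity and drift.

Can the site be found again after a week? The larger surface vessels are stable over that interval, as is the gross tonotopic layout in adults. Haemodynamic signals and light scatter blur wide-field boundaries somewhat, but locating the centre of a low-frequency region does not demand cellular precision.

An occasional cloudy window or restless animal remains possible. The spare afternoon would accommodate roughly four repeat sessions, a third of the cohort, which is a reasonable margin. Nothing in the proposal points to a systematic failure that would justify holding the bookings for a pilot.

The meeting should adopt the timetable and reserve the surgery slots.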